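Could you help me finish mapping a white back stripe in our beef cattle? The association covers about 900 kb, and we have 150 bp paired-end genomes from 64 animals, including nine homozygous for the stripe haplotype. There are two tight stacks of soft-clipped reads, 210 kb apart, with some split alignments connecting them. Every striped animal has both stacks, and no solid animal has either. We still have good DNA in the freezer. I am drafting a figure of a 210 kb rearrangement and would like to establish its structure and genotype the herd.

Hold the figure until you have sequenced across each site separately. If striped cattle carry DNA that the reference lacks, reads from it may align to a short repeat at an intact site. They get clipped wherever the resemblance ends, always at the same base and only in carriers. A single small insertion could therefore explain both stacks.

1. List every stack in the full 900 kb, with its mate and supplementary alignment positions. Treat each as a candidate site.

2. Search the aligned and clipped pieces against the genome. Be suspicious of short matches, a repeat common to both sites, or tails with no reference match.

3. Do the decisive experiment, which is long-range PCR across each site followed by long-read sequencing. Compare stripe homozygotes with solid animals, since a heterozygote's shorter allele can swamp its longer one. Place primers in cleanly aligned flanks and allow extension time for products many kilobases above the predicted size. A site where homozygotes match the reference is probably intact.

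4. Make a consensus of any new allele, polish it with your short reads, and insert it into the reference where its flanks belong. Refine the joins until carrier reads cross without clipping.

5. Realign all 64 genomes and revisit every site. If this allele is the whole explanation, both stacks will vanish and solid animals will show a deletion. A surviving stack points to a faulty assembly or a second variant.

6. Genotype from depth and junction reads, watching for alleles of intermediate length. Add the genotype as a covariate and see whether the association disappears. Proving that it causes the stripe will take functional work.

7. Examine the locus in bison, yak and buffalo before naming it, because the reference may have lost ancestral sequence.

Your rearrangement may prove real, and how often such stacks mislead is not well established. For now, write only that stripe-associated clipped reads map to two positions.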